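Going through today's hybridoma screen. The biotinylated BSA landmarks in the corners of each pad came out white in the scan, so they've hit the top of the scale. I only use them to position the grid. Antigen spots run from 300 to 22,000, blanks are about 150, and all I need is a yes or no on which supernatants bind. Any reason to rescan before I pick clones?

No, go ahead and pick your clones. Saturated landmarks position the grid perfectly well, and your antigen spots are comfortably on scale, with the brightest at about a third of the usual 65,535 ceiling.

For the yes or no call, about three times blank, or 450 to 500, is a reasonable working cutoff. I'd take anything above 1,000 with agreeing replicates as a clear binder, and keep the wells between 300 and 1,000 growing for a retest if you are short of candidates. Signal depends on how much antibody is in the supernatant as well as how tightly it binds, so a modest spot from a small colony can still be a good clone.

As you pick, glance at the image to make sure each hit is a proper round spot, particularly any weak one right beside a landmark, and pass over supernatants that light up unrelated antigens or the carrier. Then expand the positives, freeze a backup and subclone early, before nonproducers can overgrow them.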